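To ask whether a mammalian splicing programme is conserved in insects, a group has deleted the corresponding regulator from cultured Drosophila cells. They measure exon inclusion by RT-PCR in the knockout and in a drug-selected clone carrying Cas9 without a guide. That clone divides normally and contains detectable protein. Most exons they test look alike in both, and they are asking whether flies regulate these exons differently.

Each measurement reflects the dose of regulator in one clone. As a simple model, write inclusion as b + A × x/(K + x), where b is knockout inclusion, A is the largest possible shift, x is protein relative to parental cells, and K is the level giving half that shift.

A control at level c differs from the knockout by Ac/(K + c), whereas parental cells differ by A/(K + 1). Dividing gives the share of the normal effect that is visible: c(K + 1)/(K + c).

Suppose c is 0.1. A sensitive exon with K = 0.01 shows about nine tenths of its effect, but one with K = 1 shows under a fifth. Conserved regulation could therefore look lost.

Neither growth nor a visible band supplies c. Estimate it on one blot against diluted parental lysate, normalised for loading. If it is low, assay parental cells and restore the protein in the knockout at graded doses up to x = 1 before judging conservation. Evidence for low-expressing controls comes from a single cell line, so this blot is how to learn whether it applies here.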